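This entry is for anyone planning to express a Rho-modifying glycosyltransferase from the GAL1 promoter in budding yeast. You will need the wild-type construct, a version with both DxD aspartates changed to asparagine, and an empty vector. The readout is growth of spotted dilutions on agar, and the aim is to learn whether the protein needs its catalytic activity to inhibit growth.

1. Keep fresh transformants in selective glucose medium, which keeps expression low.
2. Adjust each to an A600 of 1.0 and dilute fivefold serially. These matched densities are your assurance of equal loading.
3. Spot 4 µL on selective glucose and galactose agar, with all three constructs on each plate for direct comparison. Incubate at 30 °C for three to five days.
4. Check the vector. If it fails, fix the strain or medium.
5. Compare wild type with mutant on both sugars. In MH272α, enzymes such as sYeGT and YkGT inhibit growth even on glucose, where their mutants grow, whereas galactose stops both forms. Scoring only galactose would miss this.
6. Score glucose if only wild type is inhibited there, and galactose if both grow normally on glucose. If neither plate separates them, try adjusting expression, downward if both are inhibited.
7. Compare protein levels after brief induction, since a scarcer mutant could also grow better.
8. Where wild type is inhibited and a comparably expressed mutant grows, conclude that inhibition under that condition requires catalysis.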